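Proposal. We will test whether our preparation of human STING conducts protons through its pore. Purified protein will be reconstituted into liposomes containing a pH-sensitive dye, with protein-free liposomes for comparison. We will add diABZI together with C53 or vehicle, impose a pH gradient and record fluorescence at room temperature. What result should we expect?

Review. Defining an activity by what one blocker removes can overstate it, if the blocker also stops another process feeding the signal. In cells, C53 added with agonist can detain STING before the Golgi while TBK1 is still activated, so lost LC3 lipidation needn't reflect channel block. Results vary among labs, which is why cell experiments need an imaging check, with C53 added after Golgi arrival.

That ambiguity requires a trafficking step, however. Your protein already sits in the membrane being measured, with no ER or Golgi to traverse. If the pore conducts, expect C53 to slow the fluorescence change towards the protein-free rate. Add the compounds together as proposed.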